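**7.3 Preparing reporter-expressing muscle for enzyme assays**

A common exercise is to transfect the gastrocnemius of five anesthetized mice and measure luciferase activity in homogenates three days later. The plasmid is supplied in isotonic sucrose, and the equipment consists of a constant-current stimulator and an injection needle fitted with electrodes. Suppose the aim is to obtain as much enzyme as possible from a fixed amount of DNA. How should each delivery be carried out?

Yield depends strongly on the interval between injection and pulsing. Although it seems sensible to let the DNA spread, a wait of one minute costs about half the expression in this preparation. Sucrose lowers the muscle's local conductance only briefly, even as a large bolus, and the drop is gone by five minutes. As conductance returns, a fixed current produces less voltage and a weaker field, which is the likely reason for the loss.

All preparation therefore comes before insertion. Load DNA at 2 µg/µL in 10% sucrose into a needle bearing two 2 mm electrodes separated by 1 mm. Do not substitute saline, which raises conductance. Connect the stimulator and select five 4 ms square pulses at 50 mA, limited to 120 V. Arrange to record the voltage, from which conductance follows as G = I/V.

With the stimulator ready, insert the needle until the first electrode has passed the fascia. Inject 50 µL, advance the last 2 mm to center the electrodes in the bolus, and deliver the pulses immediately.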